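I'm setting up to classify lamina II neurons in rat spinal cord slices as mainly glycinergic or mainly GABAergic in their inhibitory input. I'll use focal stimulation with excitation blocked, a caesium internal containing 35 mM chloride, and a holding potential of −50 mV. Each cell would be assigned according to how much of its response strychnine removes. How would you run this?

A quick classification could label a cell glycinergic merely because its GABA-A current has little driving force at −50 mV. In mouse cochlear nucleus, GABA-A currents can reverse 10–15 mV more negative than glycine currents despite whole-cell dialysis. Between those voltages, inward glycine current can conceal outward GABA-A current. Reports from different labs are mixed, and your spinal neurons need their own check.

For around five cells of each type, evoke responses across −107 to +13 mV in random order. Do this in control solution and in 2 µM strychnine, finishing with 10 µM gabazine to establish that the remainder is GABA-A. Obtain glycine by subtraction, correct the voltages for junction and series resistance errors, and find where each curve crosses zero. Run matching recordings without the antagonists, since only a gap exceeding drift and error demonstrates bias.

If the reversals convincingly match, classify at one voltage distant from them. If not, use each curve's slope at −60 mV, a sensible though unbenchmarked substitute, and assign every neuron by its larger conductance.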